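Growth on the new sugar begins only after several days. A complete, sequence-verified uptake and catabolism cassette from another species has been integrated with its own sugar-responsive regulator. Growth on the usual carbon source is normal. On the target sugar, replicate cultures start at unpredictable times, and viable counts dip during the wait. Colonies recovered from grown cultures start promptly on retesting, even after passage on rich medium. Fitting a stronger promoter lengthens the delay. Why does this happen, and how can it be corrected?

Most likely the cassette is toxic when induced, and the cultures that eventually grow are suppressor mutants. Falling viability indicates killing, scattered start times suggest rare mutations, and prompt growth after passage shows that the change is heritable. The stronger promoter's effect points to excessive or unbalanced expression.

One likely cause is that uptake and phosphorylation outrun downstream metabolism, accumulating a toxic intermediate, usually a sugar phosphate, and draining ATP and phosphate. Alternatively, the induced transporter itself may damage the membrane, even in single copy under its own promoter.

To distinguish these, add the sugar to unadapted cells growing on a non-repressing carbon source such as glycerol. Arrest confirms toxicity. If inactivating the first catabolic enzyme or kinase relieves it while the cassette still induces, blame an intermediate. If expressing the transporter alone is harmful without sugar, blame membrane stress.

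Correct it by reducing entry. Try omitting the transporter, since existing uptake may suffice. This varies between hosts, so check growth at your working sugar concentration. Otherwise, use a weaker promoter or a small ribosome binding site library for the transporter and kinase. If an intermediate accumulates, also raise the enzymes that consume it. Screen for short, reproducible lags without loss of viability, keeping stocks away from the sugar.

Meanwhile, sequence the parent and four to six independently adapted genomes, examining the cassette first. Repeated stops or frameshifts in one gene argue for removing it. Rebuild recurring mutations in the parent and check that lag and growth rate match the adapted isolates. If you just need a working strain, use an adapted isolate after checking its yield and stability.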